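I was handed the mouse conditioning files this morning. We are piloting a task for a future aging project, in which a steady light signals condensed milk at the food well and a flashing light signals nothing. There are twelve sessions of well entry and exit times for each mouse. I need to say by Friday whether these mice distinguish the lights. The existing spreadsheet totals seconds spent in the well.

Above all, I should let each mouse's behavior set its own weighting of entries, percent time and reversed latency (cue length minus first-entry latency). Seconds alone would shortchange mice that learn to visit sooner or more often.

I'll pool each mouse's trials across lights and days, score inactive trials zero, z-score the three columns, and fit that mouse's own principal component analysis. Then I'll compare lights on the first component, signed toward approach, and report all three raw measures too. I can't assume this transfers to mice, so I'll check it against their individual curves.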